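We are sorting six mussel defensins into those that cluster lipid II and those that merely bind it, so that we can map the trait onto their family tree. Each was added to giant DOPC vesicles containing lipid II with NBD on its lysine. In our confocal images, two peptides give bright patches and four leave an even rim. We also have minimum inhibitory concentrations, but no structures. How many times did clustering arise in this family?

A fluorescence image shows only where the dye-bearing molecules go. A patch therefore requires the peptide both to bind modified lipid II and to assemble with the dye in place.

It follows that an even rim can mean either that the peptide does not cluster lipid II or that the dye stopped it. The lysine belongs to the pentapeptide stem, which your defensins may engage, so your tree could end up mapping tolerance of NBD. Even a mobile lysine can sit on a tightly held backbone, and micelle models can miss contacts made in membranes.

Without membrane data excluding the stem, the dye therefore belongs at the far, omega end of the undecaprenyl tail.

1. Phosphorylate omega-azido undecaprenol, then build azido-lipid II with MraY, MurG, UDP-MurNAc-pentapeptide and UDP-GlcNAc.
2. Combine 0.1 mM product, 0.3 mM NBD-alkyne, 0.1 mM copper sulfate, 0.5 mM THPTA and 1 mM ascorbate in 1:1 water/methanol. Leave overnight in darkness at room temperature, purify on DEAE cellulose and assay phosphate.
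3. Electroform DOPC vesicles with about 0.4 mol% probe in 300 mM sucrose. Add them to each defensin in 300 mM glucose on BSA-coated slides, and compare with untreated vesicles at 488 nm.

The same logic applies to the new probe, which could disturb a peptide that engages the tail.

4. For remaining negatives, compare binding to labelled and native lipid II, remembering that binding does not guarantee assembly.
5. Confirm each assignment by atomic force microscopy on supported bilayers with and without 1 mol% native lipid II.
6. Since membrane composition can alter assembly, repeat in 1:1 DOPC/DOPG with and without 1 mM calcium, titrating around each inhibitory concentration.

Evidence for this interference is qualitative and limited to one ligand, so your four negatives may be real. Score them as unknown until these checks are done, and only then count origins.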